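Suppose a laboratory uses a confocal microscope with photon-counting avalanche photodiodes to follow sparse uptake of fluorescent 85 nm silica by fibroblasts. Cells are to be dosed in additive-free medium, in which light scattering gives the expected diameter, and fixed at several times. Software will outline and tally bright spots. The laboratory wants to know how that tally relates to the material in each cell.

Each image sums blurred particle signals, so counting requires intensity valleys between objects and brightness within the detector's range. Without serum, silica can accumulate into micrometre-sized masses on membranes. Overlapping signals erase the valleys, their sum saturates the detector, and attenuation sacrifices isolated particles. Light scattering cannot warn of this because its cuvette contains no cells.

It follows that prevention belongs at exposure. Dilute particles freshly into medium with 10% serum, then verify separate spots on exposed fibroblasts at each time, decreasing the dose if masses persist. The tally then measures resolvable objects taken up in serum.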